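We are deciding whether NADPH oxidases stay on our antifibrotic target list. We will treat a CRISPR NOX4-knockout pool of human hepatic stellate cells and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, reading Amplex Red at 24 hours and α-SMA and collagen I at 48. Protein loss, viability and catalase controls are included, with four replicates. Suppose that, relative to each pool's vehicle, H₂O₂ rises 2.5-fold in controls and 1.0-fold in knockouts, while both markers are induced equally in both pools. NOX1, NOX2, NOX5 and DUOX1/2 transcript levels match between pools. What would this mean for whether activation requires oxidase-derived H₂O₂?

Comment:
We would first ask whether the knockout was good enough, since unedited cells in a pool can preserve a response. With protein loss confirmed and the H₂O₂ rise entirely gone, a few escapers are an unlikely explanation for undiminished marker induction. We might also worry that stellate cells on plastic are already activated, but both markers still respond to TGF-β1, so there was room to see a defect. The result would thus be good evidence that this response needs neither NOX4 nor the rise we measured.

Extending that to all oxidase-derived H₂O₂ depends on what 1.0-fold means. It says that treated knockouts release as much as untreated knockouts, which could be a considerable amount. Catalase confirms that the signal is peroxide without identifying its source. Constitutive production by another oxidase could be permitting activation, and dividing by vehicle would hide it completely.

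The matching transcripts seem reassuring, but they only argue against compensation through increased expression. Reading activity from expression works reasonably for NOX4, which is constitutively active. NOX1 and NOX2 are switched on by Rac and the assembly of cytosolic subunits, while NOX5 and the DUOX enzymes respond to calcium. Any that are present could be doing the same necessary job in both pools with no change in mRNA.

Our measurement would not catch them reliably either. Amplex Red reports peroxide that escapes the cell, and a reading at 24 hours suits slow NOX4 induction. A burst within minutes of receptor engagement, or a local pool consumed by peroxiredoxins, would go unseen. We have no evidence that such a signal exists here, but we have not removed it if it does.

We would conclude, with fair confidence, that NOX4 and its late extracellular H₂O₂ rise are dispensable for these markers in this culture, while the requirement for oxidase-derived H₂O₂ in general remains untested. We would move NOX4 down the list and keep the other oxidases on it as unresolved.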